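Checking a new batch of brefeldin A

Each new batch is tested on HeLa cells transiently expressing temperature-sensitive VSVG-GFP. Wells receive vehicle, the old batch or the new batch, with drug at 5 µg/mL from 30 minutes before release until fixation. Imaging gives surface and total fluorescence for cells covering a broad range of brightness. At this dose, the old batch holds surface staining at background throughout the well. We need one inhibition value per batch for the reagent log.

1. Consider how complete the block is. A partial loss of export capacity, such as SEC23A knockdown, can show mainly in cells with heavy cargo loads, and then expression classes must be reported separately. This dose stops surface delivery in dim and bright cells alike, so the ordinary pooled analysis is appropriate.

2. Include all healthy, GFP-positive cells, imaged below detector saturation. Cells lacking surface stain stay in, because they show the very effect being measured.

3. Subtract background from both channels and divide surface signal by total GFP. This adjusts for how much reporter each cell made.

4. Take one median per condition in each independent run. Medians resist occasional debris and segmentation errors, and dividing the cells by brightness would not change the verdict.

5. Log the percentage inhibition as 100 × (1 − drug median / vehicle median). Use vehicle wells from the same run, because staining varies from day to day.

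6. Accept the new batch if it matches the old one within normal run-to-run variation, since both should give an essentially complete block.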